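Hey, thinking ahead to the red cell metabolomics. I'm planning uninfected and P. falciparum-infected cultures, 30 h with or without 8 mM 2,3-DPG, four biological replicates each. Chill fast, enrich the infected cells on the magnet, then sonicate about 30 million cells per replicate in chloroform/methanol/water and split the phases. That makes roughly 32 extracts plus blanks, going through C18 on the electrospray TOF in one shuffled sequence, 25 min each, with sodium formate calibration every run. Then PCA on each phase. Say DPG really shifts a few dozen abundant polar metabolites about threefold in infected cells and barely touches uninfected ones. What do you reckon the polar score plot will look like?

Let's follow the metabolites from the flask. Chilling slows their turnover, and the magnet keeps cells containing hemozoin, leaving rings and most uninfected cells behind. If we start with rings, 30 hours should give us catchable trophozoites, though any developmental delay from DPG becomes part of our signal. During enrichment, some ATP will run down and some small molecules will leak out. That can distort individual compounds, but with cold, matched handling it is unlikely to erase threefold differences across dozens.

The added DPG could travel with the cells too. Medium carried over at 8 mM could separate treated from untreated samples even without infection. However, the column rinses the infected cells, and equivalent cold washes of the uninfected ones should leave little behind. We can also exclude DPG's own ions from the PCA.

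At the phase split, lipids enter the chloroform, protein and most hemozoin stay with the insoluble material, and our metabolites mostly enter the aqueous methanol. On C18, sugar phosphates and other very polar compounds run near the void with the salts, where ionization is suppressed. This is our biggest loss, but it would have to hide nearly all the responders to erase the pattern. Abundant early ions often remain measurable by mass, while nucleosides, aromatic amino acids and glutathione species get some retention. Those surviving features move together, which is just what PCA picks up, and threefold is large beside ordinary drift over a shuffled run of roughly 14 hours.

So I'd draw three clusters. Treated and untreated uninfected cells overlap in one, while the infected cells form two distinct groups of four. Infection probably dominates PC1, with DPG splitting the infected samples along PC2, or partly along PC1 if it makes them more like uninfected cells. We should see that separation clearly, even though the loadings will show only some of the metabolites that changed.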